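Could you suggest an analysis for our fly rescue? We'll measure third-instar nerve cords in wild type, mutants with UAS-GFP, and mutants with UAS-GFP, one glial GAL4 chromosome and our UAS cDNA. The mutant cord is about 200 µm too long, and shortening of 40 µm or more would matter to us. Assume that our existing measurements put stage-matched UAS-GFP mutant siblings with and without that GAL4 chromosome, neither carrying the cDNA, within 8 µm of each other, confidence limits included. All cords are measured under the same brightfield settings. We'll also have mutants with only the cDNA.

The usual analysis subtracts the rescue group's mean from that of mutants without the driver, and its weakness is that any effect of the driver chromosome gets counted too. Where a driver worsens the mutant, that can cancel a real rescue. Your sibling measurements already settle this, since they confine the driver's effect to 8 µm, well below the 40 µm you care about. Your planned baseline is adequate.

1. Calculate mean cord length for wild type (W), the UAS-GFP mutants (M) and the rescue larvae (R).
2. Report M − R with its confidence interval as the shortening.
3. Express it as a share of the defect using (M − R)/(M − W).
4. Read the cDNA-only mutants as you normally would, for signs of leaky expression.

You need no further genotype or preliminary cross. Run the experiment as designed, and if the interval for M − R lies above 40 µm, conclude that you have rescue large enough to matter.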